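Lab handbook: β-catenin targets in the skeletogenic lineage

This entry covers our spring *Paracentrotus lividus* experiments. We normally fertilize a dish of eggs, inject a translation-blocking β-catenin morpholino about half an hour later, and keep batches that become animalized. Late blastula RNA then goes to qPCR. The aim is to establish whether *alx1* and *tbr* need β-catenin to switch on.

1. Inject eggs before adding sperm. Both genes need β-catenin, but about 20 minutes of translation after fertilization activates them to roughly control qPCR levels, and morpholinos spare existing protein.
2. Inject siblings at the usual time. This checks the window, which comes from light-released morpholino and is only inferred for injection.
3. Confirm that *foxA* falls more than twofold in both groups, showing that the reagent works.
4. Judge dependence from transcripts in the egg-injected group. Both schedules animalize embryos, so appearance cannot show that you removed the earliest input.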